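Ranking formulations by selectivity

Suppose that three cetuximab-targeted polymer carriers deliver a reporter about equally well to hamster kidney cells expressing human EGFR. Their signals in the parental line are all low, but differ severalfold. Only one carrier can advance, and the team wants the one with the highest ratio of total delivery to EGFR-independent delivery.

The denominator decides this ranking. Although cetuximab does not bind mouse EGFR, parental hamster cells may admit carriers through their own receptor. If that route supplies nine-tenths of their signal, dividing by it understates selectivity roughly tenfold.

Test each carrier on both lines with and without saturating free cetuximab, added an hour ahead and kept present. Normalize, subtract vehicle, and rank by unblocked divided by blocked signal in engineered cells. Evidence for hamster recognition is narrow, so check whether blocking lowers your parental readings before calling them nonspecific.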